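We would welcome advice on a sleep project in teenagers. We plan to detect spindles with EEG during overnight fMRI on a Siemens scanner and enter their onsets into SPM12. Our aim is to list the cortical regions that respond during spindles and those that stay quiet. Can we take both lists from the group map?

A quiet region may simply be untested. SPM can discard dark cortex, as is known over left parietal cortex with a Philips Intera 3T, 32-channel BrainAmp and SPM8, so check your own system. Inspect individual and group masks alongside mean images across the brain. If usable cortex is excluded, multiply each sleeper's normalised, smoothed volumes by the group mean image divided by their own smoothed mean, guarding against near-zero values. This is workable, without being shown better than changing the mask. Refit, recheck coverage, and put only tested regions on either list.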